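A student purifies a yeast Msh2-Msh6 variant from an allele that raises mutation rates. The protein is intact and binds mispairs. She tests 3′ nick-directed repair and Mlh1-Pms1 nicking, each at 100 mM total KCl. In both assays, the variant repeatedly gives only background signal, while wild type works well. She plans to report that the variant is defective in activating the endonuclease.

**When can a single buffer mislead?**

It can mislead when a mutant looks normal, because 100 mM KCl can hide an activation defect that emerges at 140 mM. Claiming proficiency requires comparison with wild type at multiple salt concentrations, matched between assays.

**Does that concern apply here?**

No. Her variant already fails both assays under the permissive condition, so its defect is in plain view.

**What should she report?**

She should report defective activation and repair as planned, giving background-subtracted activity relative to wild type and stating the KCl concentration.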